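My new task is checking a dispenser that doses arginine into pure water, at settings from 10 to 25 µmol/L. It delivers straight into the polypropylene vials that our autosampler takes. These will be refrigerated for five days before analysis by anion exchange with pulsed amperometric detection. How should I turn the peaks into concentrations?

Most people would worry about interfering medium components, but these samples contain only arginine and water.

Still, I'll be trusting a single early peak after days of storage, and anything sharing its position would be scored as analyte. That is how full-length amyloid precursor protein gets counted as the secreted form on a blot. With arginine, unwashed glass supplies the extra signal, which climbs from roughly 0.6 to 2.5 µmol/L over a cold week.

For that, the liquid has to sit in glass, and mine goes directly into polypropylene. The ordinary calibration will do. I'll make standards spanning 1.5–30 µmol/L in the same vials on the day of analysis, fit a quadratic, and read the dispenser's output from the curve.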